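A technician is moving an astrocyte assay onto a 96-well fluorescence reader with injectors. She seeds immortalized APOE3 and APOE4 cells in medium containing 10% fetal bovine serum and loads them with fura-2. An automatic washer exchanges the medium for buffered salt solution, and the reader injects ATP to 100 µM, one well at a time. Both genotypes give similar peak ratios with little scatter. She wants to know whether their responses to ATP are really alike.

Question 1. Washing into salt solution is routine for plate assays, but here it can create a false negative. Why?

Answer. Losing serum or its lipoproteins raises APOE3 peaks to the APOE4 level, abolishing a difference of around two- to threefold. This takes only 2-5 minutes, less time than reading the plate well by well.

Question 2. How should she set up the next plate?

Answer. She should wash and read in Krebs-HEPES containing 10% fetal bovine serum, allowing 20-30 minutes in it after loading. The injected ATP needs the same serum content. Cell-free wells with matching solution provide background at each wavelength, which she subtracts before comparing rises in F340/F380.

Question 3. How can she tell whether the buffer caused the original match?

Answer. The effect has been shown in just one pair of lines, so she needs her own controls. She should stimulate separate wells after five minutes without serum, and others after a further five minutes with serum restored. A reversible increase confined to APOE3, repeated across three passages and another serum lot, points to the buffer.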